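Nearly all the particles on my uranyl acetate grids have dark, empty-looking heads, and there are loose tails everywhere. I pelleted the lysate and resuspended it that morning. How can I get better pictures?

Pelleting and resuspension probably burst the heads and broke off the tails. Titre the preparation against the original lysate, allowing for concentration, since a large loss supports this.

1. Try unpelleted, filtered lysate, which often suffices at 10^9 to 10^10 PFU/ml.
2. If you must concentrate, spin at about 20,000 g for an hour, then let the pellet soften overnight at 4 °C in SM buffer without vortexing. Centrifugal ultrafiltration is a good fallback.
3. Adsorb 5 µl onto a freshly glow-discharged grid for a minute, rinse with 0.1 M ammonium acetate to limit osmotic shock, and stain with 2% uranyl acetate for 30 seconds.

If the titre held up, suspect the staining and compare neutral 2% phosphotungstate. Uranyl acetate can darken full heads by binding DNA, so look where stain pools around particles.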